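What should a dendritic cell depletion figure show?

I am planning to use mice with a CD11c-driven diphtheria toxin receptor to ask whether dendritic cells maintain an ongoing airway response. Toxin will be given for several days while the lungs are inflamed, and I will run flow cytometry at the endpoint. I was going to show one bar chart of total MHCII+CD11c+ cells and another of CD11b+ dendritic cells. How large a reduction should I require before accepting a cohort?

Do not set a cutoff on either chart. Both may show no reduction in a successful experiment, because CD64+ inflammatory dendritic cells (DCs) can expand beyond control numbers as conventional DCs are killed.

Build the figure around three populations: XCR1+ cDC1s, Mgl2+ cells within CD11b+ CD26-high cDC2s, and CD11b+ CD26-low CD64+ inflammatory DCs. You will miss the third if your macrophage exclusion relies on CD64 alone, so combine markers.

Show numbers per lung and proportions for each, next to your totals. Use equally challenged, toxin-injected wild types both to position gates and to calculate the fraction depleted, which is 1 − (mean treated count / mean control count). A negative value means expansion.

Accept the cohort on the loss of conventional subsets, supported by falls in plasmacytoid DCs and alveolar macrophages. Interstitial macrophages may be spared. Describe the outcome as a change in DC composition accompanied by alveolar macrophage loss.

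Support for the full offset is limited to one strain and allergy protocol, so check whether inflammatory gains actually balance your losses.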